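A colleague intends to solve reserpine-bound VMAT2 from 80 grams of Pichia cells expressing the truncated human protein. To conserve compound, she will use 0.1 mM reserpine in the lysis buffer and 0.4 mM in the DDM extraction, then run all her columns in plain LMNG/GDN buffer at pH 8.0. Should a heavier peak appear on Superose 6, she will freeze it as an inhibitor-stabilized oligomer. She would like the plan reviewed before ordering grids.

The detail that matters is that the protein receives its last reserpine before the first column. Under these conditions, the heavier peak is VMAT2 attached to the yeast's cytochrome c oxidase, and the transporter in it purifies empty and facing the lumen. Calling it an inhibited oligomer would mistake both its composition and its state.

She should still collect it, because it reconstructs far better than the lone transporter. A yellow fraction with many gel bands is the clue, and mass spectrometry against Pichia proteins will confirm the partner.

The essential change is to give the purified pool 100 µM reserpine for 2 hours on ice. The drug binds at that stage, with no proton gradient required, and yields the cytoplasm-open structure.

Labs do not all get the same outcome, so she should quantify drug per transporter in each peak before and after this treatment. Radiolabel will serve, with unbound drug removed and a competitor control subtracted for micelle background. I would approve the plan with that incubation and measurement added.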